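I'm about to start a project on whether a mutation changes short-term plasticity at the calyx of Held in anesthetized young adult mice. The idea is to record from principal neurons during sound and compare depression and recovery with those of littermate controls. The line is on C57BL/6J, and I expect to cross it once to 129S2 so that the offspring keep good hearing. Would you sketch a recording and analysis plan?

Most people would make that cross and then average every cell within each genotype. Both choices shrink what you want to see. The hybrids' calyces fire spontaneously at about 60 Hz, twice the C57BL/6J rate, and sound leaves them with too little depression to measure recovery from. Even within C57BL/6J, combining slow and fast cells can cut a genotype difference roughly in half. I would do the following.

1. Stay on C57BL/6J and record at 30–60 days, when high-frequency hearing can still be normal. Verify it with auditory brainstem responses.

2. Give ketamine at 65 mg/kg and xylazine at 10 mg/kg intraperitoneally, and obtain juxtacellular recordings.

3. Begin each recording by measuring the spontaneous rate. Only around half of wild-type cells will be under 20 Hz, so base your animal numbers on that subset.

4. Run 4 s sweeps that start with 200 ms of silence, continue with two 400 ms bursts of 2–40 kHz noise at 80 dB SPL, and finish in silence. Separate the bursts by 40, 80, 160, 320, 640 or 1280 ms. Driven firing should settle near 150 Hz.

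5. Use the extracellular EPSP's maximum rate of rise as your measure of strength, since it stays readable when the peak merges with the spike. Divide its average in the last 50 ms of the first burst by the pre-sound average. Quiet control cells should come out near 0.6.

6. Plot relative strength at the start of the second burst against the interval, and fit one exponential. Control time constants should average about 200–250 ms.

7. Compare mutants with controls below 20 Hz, and again above 20 Hz. Assign cells by firing rate alone, and keep quiet mutant cells that depress weakly, as that may be your phenotype. Make the comparison below 20 Hz your primary test, since that is where controls depress most.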